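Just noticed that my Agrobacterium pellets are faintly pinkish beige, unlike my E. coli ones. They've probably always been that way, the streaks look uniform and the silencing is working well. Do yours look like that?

That's normal for Agrobacterium. Its pellets are often beige to faintly salmon pink, noticeably different from the cream of E. coli, and the tint is easier to see in packed cells than in colonies. If you grow it with rifampicin, the orange-red antibiotic can add a little colour too.

With uniform streaks and good silencing, there's nothing to fix or test. I'd only restreak from the glycerol stock if something changed, such as mixed colony types, a strongly red pellet or a drop in silencing. Otherwise, carry on as you are.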